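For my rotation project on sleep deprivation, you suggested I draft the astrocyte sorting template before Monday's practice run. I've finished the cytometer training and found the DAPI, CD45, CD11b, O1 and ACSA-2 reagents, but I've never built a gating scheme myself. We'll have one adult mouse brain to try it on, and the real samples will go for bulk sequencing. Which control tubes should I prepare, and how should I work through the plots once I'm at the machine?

Prepare an unstained tube, five single stains (beads for antibodies, partly heat-killed cells for DAPI), and fluorescence minus one (FMO) controls for ACSA-2 and O1. Use about 5% of your cells per control and fully stain the rest, after myelin removal and Fc block. Check that your beads bind O1, an IgM.

1. Set voltages and calculate compensation.
2. Gate generously on forward versus side scatter.
3. Select singlets on forward scatter area versus height.
4. Keep DAPI negative events.
5. Exclude anything positive for CD45 or CD11b.
6. Plot ACSA-2 against O1, using the FMOs to define background, and take only ACSA-2 high, O1 negative cells. Intermediate events pass the earlier gates but carry neuronal and endothelial RNA. Their distinct scatter helps place the boundary.

On Monday, use a 100 µm nozzle and rerun some sorted cells, aiming above 90% purity. Sort the remainder into lysis buffer to check RNA quality before committing real samples. Tighten the gate if qPCR shows Snap25 or Pecam1 poorly depleted against unsorted cells.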